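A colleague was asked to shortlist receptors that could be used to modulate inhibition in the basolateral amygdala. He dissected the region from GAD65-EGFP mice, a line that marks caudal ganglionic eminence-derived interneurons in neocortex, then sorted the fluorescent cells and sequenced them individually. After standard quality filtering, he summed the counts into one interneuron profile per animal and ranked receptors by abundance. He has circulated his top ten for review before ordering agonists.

Roughly a third of the cells that fluoresce in this line's basolateral amygdala appear to be glutamatergic principal neurons. The summed profile is therefore likely to be a mixture, and a highly ranked receptor could belong mostly to excitatory cells. The order should wait.

He should return to the individual cells and label them by Slc17a7 versus Gad1, Gad2 and Slc32a1, leaving unclear cases unresolved. He should then rank receptors within confirmed interneurons, display principal neuron expression alongside, and see whether the shortlist survives adding the unresolved cells. A large Slc17a7 cluster should not be written off as carryover. Those neurons are themselves green, and a cleaner sort would still collect them.

He also needs a tissue benchmark, because the expected proportion comes from sparse antibody evidence. In sections from several mice, he should measure the share of green cells that stain for CaMKII, preferably backed by Slc17a7 and Gad1 hybridization. Dissociation and gating will move the sequenced share somewhat, but a value near zero would suggest mislabeled clusters or selective cell recovery.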